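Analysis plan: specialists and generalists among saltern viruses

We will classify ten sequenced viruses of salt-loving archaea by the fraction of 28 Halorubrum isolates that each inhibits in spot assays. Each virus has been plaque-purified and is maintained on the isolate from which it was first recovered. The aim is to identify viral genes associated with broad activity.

The unit of analysis will be the virus together with its last host. In phages, changing that host can shift spot range severalfold despite identical viral genomes and matching host restriction-modification annotations. Whether our viruses behave similarly needs testing.

We will grow each on at least two permissive isolates and spot the stocks together, at equal titre, in triplicate. Breadth will be reported separately for each stock, and no virus will be called a specialist from one narrow result. Gene associations will use only comparisons between stocks produced by the same isolate.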